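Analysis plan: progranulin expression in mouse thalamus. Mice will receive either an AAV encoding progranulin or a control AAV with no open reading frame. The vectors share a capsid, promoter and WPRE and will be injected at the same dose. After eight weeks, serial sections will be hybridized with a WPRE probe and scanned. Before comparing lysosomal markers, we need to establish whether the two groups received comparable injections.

We predict faint puncta from the control and stronger, cell-filling signal from progranulin, even with equal delivery. RNA without an open reading frame probably stays in the nucleus or decays faster, so densitometry could make a good control injection look underdosed. Because evidence for this is narrow, we will check the pattern in pilot sections at high magnification with a nuclear counterstain.

1. Doses will be matched by droplet digital PCR.
2. Pilot and uninjected tissue will be used to set a threshold that detects isolated puncta.
3. Our main delivery measure will be coverage. Across serial sections, we will outline the territory containing labeled cells and divide its area within the thalamus by total thalamic area. Positive-pixel area is unsuitable because it depends on cell filling.
4. Vector DNA will be quantified in additional mice collected early, before any degeneration.

Density will be compared only within a construct. We will not use it to normalize outcomes, set a shared exclusion cutoff or raise the control dose. Absent or misplaced labeling will prompt a review of the injection and assay.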